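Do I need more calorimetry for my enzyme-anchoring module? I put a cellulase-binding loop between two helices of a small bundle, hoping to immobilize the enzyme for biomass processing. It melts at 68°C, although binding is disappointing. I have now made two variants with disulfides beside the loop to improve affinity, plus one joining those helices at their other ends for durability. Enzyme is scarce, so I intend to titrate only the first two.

Titrate the durability variant too, because it could be your strongest binder. A high melting point leaves room for poorly positioned helices. Since they behave like stiff rods, pinning their far ends may correct the loop's geometry, and affinity can rise more than tenfold. There are too few examples to say that this usually happens, but you cannot assume that the parent's KD carries over. Confirm that all three variants are monomers, measure each alongside the parent at concentrations suited to its own affinity, and choose on binding.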